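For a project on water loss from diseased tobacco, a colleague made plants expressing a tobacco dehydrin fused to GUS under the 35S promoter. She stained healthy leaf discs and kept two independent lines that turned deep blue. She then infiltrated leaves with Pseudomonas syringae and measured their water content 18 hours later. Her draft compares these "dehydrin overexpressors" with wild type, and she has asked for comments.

Measure dehydrin in the infiltrated leaves at 18 hours, alongside equally infected wild type. The blue discs adequately identify expressing lines, but may overrepresent or underrepresent what is present during disease. A day's infection can leave 35S output lower, higher or unchanged, and native gene induction may remove the transcript excess. Experience varies among labs without a known cause, and evidence for losses is narrow, so these lines need their own check.

Repeat with both lines and wild type, adding untreated baselines and 18-hour mocks. Reserve part of each leaf before drying. Quantify RNA and protein, counting native dehydrin plus fusion, against non-35S references validated in infected leaves. GUS alone cannot reveal native dehydrin.

Report infected transgenic over mock transgenic as retention, and infected transgenic over infected wild type as overexpression.

For further staining, grade midvein, secondary veins and mesophyll individually from 0 to 4, comparing only like tissues. Back this with fluorometry or a blot, because saturated blue conceals losses. Keep the word "overexpressors" only if the infected comparison supports it.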